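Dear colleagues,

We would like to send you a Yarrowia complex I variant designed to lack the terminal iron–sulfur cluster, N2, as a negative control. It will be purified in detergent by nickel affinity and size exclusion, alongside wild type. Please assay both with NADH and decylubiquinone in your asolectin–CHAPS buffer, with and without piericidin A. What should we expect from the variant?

Thank you for the request. Most people would worry that detergent purification strips essential lipids, but the asolectin in the buffer supplies those.

Our concern is that disappearance of a substance is standing in for one particular process. If there is another route out, that process is overestimated. Sludge tests, for instance, exaggerate a polymer's biodegradation by counting all carbon that leaves solution, when some has probably just stuck to surfaces.

Here NADH has a second route to quinone, through the alternative dehydrogenase NDH2. Your variant should be inactive, but may well show a rate that piericidin cannot lower. You could mistake a successful control for a working, resistant enzyme.

We can't predict that rate, because NDH2 carryover through those two columns varies between preparations and is sometimes undetectable. Please let us add wells with 200 µM deamino-NADH, which NDH2 essentially cannot oxidize. An inactive variant should then match wild type treated with 1 µM piericidin, perhaps around 0.5 µmol/min/mg. We will measure that baseline, and report a matching rate as background without adjusting it for complex I content.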